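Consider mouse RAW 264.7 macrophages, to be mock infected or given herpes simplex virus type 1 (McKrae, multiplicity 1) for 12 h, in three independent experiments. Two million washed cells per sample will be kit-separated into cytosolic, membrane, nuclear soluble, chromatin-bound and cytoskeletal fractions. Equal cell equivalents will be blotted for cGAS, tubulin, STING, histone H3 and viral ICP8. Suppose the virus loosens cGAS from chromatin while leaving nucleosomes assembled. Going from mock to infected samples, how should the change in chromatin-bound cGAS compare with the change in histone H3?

Equal cell equivalents are a fair comparison only if both samples contain similarly intact cells that fractionate similarly. Infection could kill some cells, and dying cells can leak protein or shed chromatin. To dominate the result, though, they would need to form a large share of the harvest. That is unlikely at multiplicity 1 and 12 h in RAW 264.7 cells, and washing and taking two million cells largely removes the effect of cell loss. Extensive chromatin breakdown would also show up as displaced H3.

Infection also reorganizes the nucleus, which could alter chromatin recovery. That would affect H3 along with cGAS, so it would not readily mimic selective release. Host shutoff could lower total cGAS without lowering stable histones, but your five fractions distinguish such loss from redistribution.

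Chromatin-bound cGAS should therefore fall while H3 stays roughly constant, lowering the cGAS-to-H3 ratio. cGAS docks on the nucleosome surface and can leave without disturbing the histone core. Expect a corresponding gain in soluble cGAS, most likely in the nuclear soluble fraction, with ICP8 confirming infection. The fall will probably be partial, since at most about 63% of cells are initially infected at this multiplicity.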